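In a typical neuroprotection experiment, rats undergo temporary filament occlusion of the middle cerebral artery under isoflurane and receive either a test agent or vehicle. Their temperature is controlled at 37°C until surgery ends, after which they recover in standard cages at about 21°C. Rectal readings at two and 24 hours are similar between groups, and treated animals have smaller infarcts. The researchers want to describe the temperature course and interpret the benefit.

Heating ends with surgery, and nobody measures the next two hours.

Question 1. What probably happens to the vehicle rats in that interval?

Answer. They cool to approximately 34.5°C about 45 minutes after waking, then rewarm over several hours. Fast elimination of isoflurane does not mean fast restoration of thermoregulation. This prediction is inferred from animals without stroke, so check it by logging sham and stroke rats every five minutes with implants.

Question 2. Won't stroke fever make up the loss?

Answer. That cannot be assumed. Fever can arise if ischemia involves the hypothalamus, which varies with the filament and the length of occlusion. Without evidence of that, expect around 37–38°C even in warmed animals.

Question 3. How should the benefit be confirmed?

Answer. Repeat the experiment with half of each cage over a 37°C mat for about six hours, logging for 24 hours and warming longer if necessary. Examine each rat's minimum, its timing and the time under 36°C. Similar groups can both be cold, and cooling protects the brain and might amplify the agent's effect.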